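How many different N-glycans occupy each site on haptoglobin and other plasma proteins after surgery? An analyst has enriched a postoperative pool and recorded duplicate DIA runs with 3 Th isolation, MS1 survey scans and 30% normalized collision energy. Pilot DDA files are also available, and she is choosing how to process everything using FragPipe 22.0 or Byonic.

A glycan's mass is the glycopeptide's mass minus the peptide's, so assignment depends on an accurate precursor:

M = z × (m/z − 1.0073).

At charge three, a 3 Th window leaves M uncertain across 9 Da. MS1 resolves this, since isotope spacing gives z and the monoisotopic peak gives m/z. Narrow isolation also keeps most fragment spectra unmixed.

She should therefore let Byonic calculate up to two precursors per scan from MS1 and search the DIA spectra themselves, using 10 ppm precursor and 20 ppm fragment tolerances. She should retain matches passing a 1% false discovery rate in both duplicates.

Simply declaring the files DDA in MSFragger produces very few matches. DIA-Umpire offers about a quarter of Byonic's depth, possibly because isomers blur precursor-fragment correlation. A default glyco-N-DIA library supplies accurate masses, but only for glycans with UniMod identifiers, sacrificing approaching half of identifications. Additional acquisitions and glycan entries leave that rule intact.

These estimates are provisional. She should check overlap with library results, which can contain unique hits, and review Y ions before trusting compositions.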